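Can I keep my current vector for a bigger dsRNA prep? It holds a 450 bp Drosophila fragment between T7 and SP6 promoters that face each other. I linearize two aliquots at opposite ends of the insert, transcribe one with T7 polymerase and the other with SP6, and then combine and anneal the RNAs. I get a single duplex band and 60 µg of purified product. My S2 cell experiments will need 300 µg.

Yes, keep it and scale up. Facing promoters lose yield when both are active on the same DNA in an in vitro reaction, probably because polymerases moving in opposite directions interfere. That is when it pays to build a template with outward-facing promoters and two copies of the target.

Each of your reactions contains just one polymerase, and T7 and SP6 polymerases each recognize their own promoter. All transcription on a given template therefore runs one way, so there is no opposing traffic for a redesign to remove.

Five times your present prep should give 300 µg, and six times will leave some margin. Keep the concentrations and incubation times unchanged, and confirm that both digests are complete. Measure the two transcripts individually, since the enzymes may give different yields, and anneal equimolar amounts. Remove template DNA and leftover single strands, then purify.

Calculate the final micrograms as A260 × 46.5 × dilution factor × volume in mL, and confirm on a native gel that the larger batch still runs as one full-length band.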